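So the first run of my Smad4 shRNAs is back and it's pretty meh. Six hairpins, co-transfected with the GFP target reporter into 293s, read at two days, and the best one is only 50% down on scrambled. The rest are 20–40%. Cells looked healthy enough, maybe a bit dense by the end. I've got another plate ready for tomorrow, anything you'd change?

I'd use less reporter relative to hairpin, since too much target is my best bet for weak knockdown across the set. For tomorrow:

1. Try hairpin to reporter ratios of 4:1 and 20:1. In a 24-well plate, that's 400 ng hairpin with 100 or 20 ng reporter, topped up to 500 ng with empty vector. Mix the DNAs before adding reagent so they enter the same cells.

2. Include a proven anti-GFP hairpin, ideally in the same backbone, and scrambled at each ratio. The positive control should give roughly 80% knockdown or better.

3. Read at 72 hours, since GFP is stable and lags behind mRNA loss. Aim for 40–50% confluence at transfection, and split the plate today if it's heading well beyond that.

4. Add about 25 ng of a red fluorescent plasmid in place of filler or a little hairpin DNA, if you don't already have a marker. Compare GFP/red in the red-positive cells to correct for uneven transfection.

Also check that all six target sequences match your insert, especially if the species differ.

If anti-GFP is weak too, suspect delivery, DNA quality or the hairpin vector. If it works and your best still sits near 50%, check the insert length. Inserts of around 1.5 kb or more can make good hairpins look weak, especially at sites far from GFP, so in that case retest on separate 400–650 bp fragments cloned directly after the GFP stop. If they're weak on a short insert, the hairpins are probably mediocre, and I'd order another six to ten. Confirm any winners against endogenous Smad4 by western or qPCR.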